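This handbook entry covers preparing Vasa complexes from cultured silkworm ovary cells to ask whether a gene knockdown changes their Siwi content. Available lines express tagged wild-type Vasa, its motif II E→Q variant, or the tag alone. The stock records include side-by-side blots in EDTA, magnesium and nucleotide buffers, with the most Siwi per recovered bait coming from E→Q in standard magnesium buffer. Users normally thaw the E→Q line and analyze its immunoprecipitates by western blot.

Partner bands come from complexes that survive lysis and washing. An unvalidated E→Q mutation can weaken those complexes, which would justify starting with wild type and EDTA. Here, the records show that the mutant already outperforms wild type.

1. Use the E→Q line as usual, because it traps this partner.
2. Lyse and wash knockdown and control cells in standard buffer, where recovery is established.
3. Process tag-only cells alongside to reveal background binding.
4. Divide Siwi signal by recovered Vasa, so unequal capture cannot mimic a knockdown effect.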